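Dear colleague,

Equal treatment favours whichever candidate happens to like the treatment. Consider programs that assemble RNA sequences from short reads. Light trimming of those reads suits Trinity, but SOAPdenovo-Trans recovers far fewer genes than it could, probably because the remaining errors disrupt it more.

Or consider mapping accessible DNA with a tagging enzyme. The temperature that serves fresh nuclei gives needlessly weak promoter signal in fixed ones, which do better hotter, perhaps because their crosslinks protect them. Both losers were tested on another's terms.

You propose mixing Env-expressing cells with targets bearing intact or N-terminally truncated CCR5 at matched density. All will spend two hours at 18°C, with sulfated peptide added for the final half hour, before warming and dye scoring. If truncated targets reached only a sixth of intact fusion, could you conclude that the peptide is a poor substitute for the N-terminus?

Not yet. Your cold hold is the light trimming, and your truncated receptor is the fixed sample. The schedule suits intact CCR5, so you could blame the peptide for a shortfall of your own making.

Unlike those examples, yours needs two changes. Engagement of truncated CCR5 seems to be the slow step and to need peptide, so supply 200 μM from the moment of mixing. Also raise that receptor's two-hour hold to the warmest fusion-free temperature, about 27°C, leaving the reference at 18°C. Finish with two hours at 37°C, peptide still present, before judging its capacity.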